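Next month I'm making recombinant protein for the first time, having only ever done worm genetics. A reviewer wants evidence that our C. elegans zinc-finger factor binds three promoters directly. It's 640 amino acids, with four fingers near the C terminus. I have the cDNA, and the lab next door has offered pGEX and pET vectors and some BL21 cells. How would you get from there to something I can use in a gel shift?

I'd start with just the four fingers as a GST fusion, since they are usually easier to get soluble and intact than the full protein. Clone the finger region plus 15 to 20 residues on either side into pGEX, in frame and with a stop codon, and sequence it. Prepare GST alone alongside as your negative control. Allow about three weeks, and ask a neighbour to walk you through the first purification.

Grow 500 ml of transformed BL21 in LB with ampicillin at 37°C to an OD600 of 0.6. Cool to 18°C, add 0.2 mM IPTG and 50 µM zinc sulphate, and shake overnight. Sonicate the pellet on ice in 20 ml of 50 mM Tris pH 7.5, 500 mM NaCl, 10% glycerol, 1 mM DTT, 10 µM zinc sulphate and protease inhibitors. Leave EDTA out of everything, including the inhibitors and gel buffer, because it strips zinc.

Spin at 20,000 g for 30 minutes and mix the supernatant with 0.5 ml of glutathione resin for an hour in the cold. Wash well and elute with 20 mM reduced glutathione in the same buffer, readjusted to pH 8 because glutathione is acidic. Dialyse into buffer with 150 mM NaCl, measure the concentration and freeze small aliquots at −80°C. Run samples from every step on SDS-PAGE to locate any losses. If the protein is mostly insoluble, try an MBP fusion. A His-tagged pET version, which needs BL21(DE3), is useful if GST dimerisation complicates the shifts.

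For the shift, incubate roughly 5 to 500 nM protein with 1 nM labelled probe and 0.2 µg poly(dI-dC) in 20 µl for 20 minutes, then run a cold 5% native gel in Tris-borate. Use 30 to 40 bp probes around suspected sites, or overlapping 200 bp fragments if the sites are unknown. For each promoter, show that 100-fold excess unlabelled probe competes while mutant or unrelated DNA doesn't, as the reviewer will want evidence of specificity.

If a promoter won't shift, try a full-length GST fusion before calling it negative, since residues outside the fingers may help with binding or folding. Use the same prep, check that the protein is intact and run a 3.5% gel for the larger complex.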